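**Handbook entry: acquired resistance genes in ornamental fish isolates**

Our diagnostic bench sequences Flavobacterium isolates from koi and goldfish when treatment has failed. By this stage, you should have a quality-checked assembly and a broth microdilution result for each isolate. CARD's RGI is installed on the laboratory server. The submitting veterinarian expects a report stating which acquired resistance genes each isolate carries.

1. **Always run `rgi main` with `--include_loose`.** Bitscore cutoffs can be tight enough to exclude a complete, 99%-identical floR from default output, making a carrier look negative.
2. **Judge every protein homolog hit by identity and length.** Start at 80% identity or more and 80–120% of reference length, with most of the reference aligned. Most Loose hits are distant relatives, and even Strict hits can be poor matches.
3. **Sort by identity and look for a gap.** Our thresholds are unvalidated, so examine intermediate hits and narrow bitscore failures yourself.
4. **Run ResFinder on each assembly, keeping imperfect matches.** It does not depend on CARD's cutoffs. Accept intact genes that both tools support, and align disputed ones directly.
5. **Compare calls with MICs.** Carriage does not prove resistance. For unexplained resistance, examine accessory genes and point mutations, and list candidates separately.
6. **Report negatives as "not detected", with versions and thresholds.** The miss rate is unknown and defaults can change, so retest a known variant carrier after updates if you have one.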